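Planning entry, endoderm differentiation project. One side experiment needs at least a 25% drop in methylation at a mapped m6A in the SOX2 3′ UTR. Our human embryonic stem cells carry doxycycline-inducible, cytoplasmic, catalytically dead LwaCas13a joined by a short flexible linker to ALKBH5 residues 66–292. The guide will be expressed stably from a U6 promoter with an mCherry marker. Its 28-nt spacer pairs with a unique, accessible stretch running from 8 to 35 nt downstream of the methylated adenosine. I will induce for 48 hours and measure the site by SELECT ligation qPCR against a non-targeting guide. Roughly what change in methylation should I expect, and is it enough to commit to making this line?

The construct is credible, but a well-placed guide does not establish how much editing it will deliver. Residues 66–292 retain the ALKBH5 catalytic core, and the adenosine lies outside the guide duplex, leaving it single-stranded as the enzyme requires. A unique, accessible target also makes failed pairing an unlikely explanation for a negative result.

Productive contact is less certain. Nothing so far shows that an exposed, nearby base is one this fusion can reach, so calling the guide well placed is premature. Where does the short linker hold the catalytic domain? Without the rest of ALKBH5 to help it grip RNA, it might act over only a very small stretch, and good pairing would not compensate for missing it.

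Geometry takes us that far but cannot locate the stretch. That knowledge comes from trying guides with this construct, and it runs against the single-strand argument. Spacers that cover the methylated adenosine can remove a substantial share of the mark, whereas a gap of only a few nucleotides tends to abolish editing. Why a paired site works is not understood, and support for so sharp an edge is slim. Running one guide of each kind through SELECT would test it.

Expect little or no demethylation with a spacer starting eight nucleotides downstream, which is not enough to commit. Use a unique 28-nt spacer spanning the adenosine instead. As its efficiency is not assured, verify that it clears 25%, normalizing SELECT to an unmethylated position on SOX2.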